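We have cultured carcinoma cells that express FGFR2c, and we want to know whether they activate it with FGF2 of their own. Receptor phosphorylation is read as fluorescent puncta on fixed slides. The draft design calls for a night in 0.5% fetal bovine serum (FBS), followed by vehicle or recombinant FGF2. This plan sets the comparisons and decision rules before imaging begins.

**Primary condition.** We will amend the design to test cells in 10% FBS. Starvation can suppress FGF2 production while leaving the receptor responsive, producing a false negative beside a successful positive control.

**Comparisons.** Parallel cultures will spend 16 hours in 10% or 0.5% FBS. Each arm will then receive vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or both agents for 30 minutes, all with 5 µg/mL heparan sulfate.

**Outcomes.** For both arms, we will report phospho-FGFR2 puncta per nucleus, together with FGF2 staining in wells without added ligand.

**Decision rules.** High, inhibitor-sensitive basal signal with cellular FGF2 will count as consistent with an autocrine loop. If starvation lowers both and added FGF2 restores phosphorylation, we will suspect an interrupted loop. A starved negative will be accepted only if ligand expression is preserved. Because serum may itself activate receptors, attributing the signal will require FGF2 neutralization and knockdown.

**Uncertainty.** Evidence for this masking is narrow, and FGF loops in some other cell types persist without serum. Check both arms for each line before choosing its condition.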